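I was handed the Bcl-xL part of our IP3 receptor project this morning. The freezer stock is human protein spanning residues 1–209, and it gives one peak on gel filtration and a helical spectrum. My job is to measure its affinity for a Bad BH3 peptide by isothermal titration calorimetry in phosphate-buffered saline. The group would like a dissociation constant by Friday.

Does the missing anchor matter? It would if I were testing channel inhibition or Bax-driven liposome leakage, where well-folded, truncated Bcl-xL can give a false negative. But my measurement is binding in solution, and this construct retains the whole BH3-binding groove. No membrane is involved, so the stock is suitable.

I will match the buffers, measure both concentrations and titrate peptide into protein. After subtracting dilution heats, I will fit a one-site model, check that the curve constrains the affinity, and report the dissociation constant with the construct boundaries.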